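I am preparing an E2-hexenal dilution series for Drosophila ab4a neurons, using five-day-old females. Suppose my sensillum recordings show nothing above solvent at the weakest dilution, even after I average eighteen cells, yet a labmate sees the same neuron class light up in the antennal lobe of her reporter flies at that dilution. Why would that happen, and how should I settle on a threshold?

Calcium imaging of these terminals can detect a response that single-neuron recordings miss, even after averaging across cells. Calling your null silence would then put the threshold too high.

The reason is not settled. Pooling is most likely, since a glomerulus collects dozens of similarly tuned axons, and combining partly independent signals improves detection. Terminal calcium might also amplify small firing increases, or the two stocks or preparations might differ in sensitivity. Existing evidence is confined to one dilution, with different genotypes for the two methods. Recording spikes from your labmate's stock would help you check the genotype explanation.

To locate the threshold, you need a specific driver, head surgery and a two-photon microscope.

1. Express GCaMP6f in the ab4a neurons. Expose the antennal lobes and select a plane containing their left and right glomeruli. Acquire at 11 Hz with 925 nm excitation.
2. Work from the lowest concentration to the highest, with solvent trials interleaved. Deliver each stimulus as three 500 ms pulses separated by 45 s.
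3. Outline both glomeruli. Calculate ΔF/F as (F − F₀)/F₀, where F₀ is prestimulus fluorescence, and average across all their pixels and the three presentations.
4. Verify that the signal is larger than the solvent response and grows as concentration rises.
5. If you can, record the postsynaptic projection neurons at the disputed dilution to see whether the response is passed on.

Keep your spike dose-response curve beside the imaging curve. Terminal calcium does not always follow firing, so the electrode remains your measure of spike rate, and you will need both if you later ask whether a treatment changes sensitivity.

Write up the electrode result as "not detected", with a confidence interval bounding the firing increase. If the imaging passes the checks above, conclude that the neurons respond and that their threshold lies at or below that dilution.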